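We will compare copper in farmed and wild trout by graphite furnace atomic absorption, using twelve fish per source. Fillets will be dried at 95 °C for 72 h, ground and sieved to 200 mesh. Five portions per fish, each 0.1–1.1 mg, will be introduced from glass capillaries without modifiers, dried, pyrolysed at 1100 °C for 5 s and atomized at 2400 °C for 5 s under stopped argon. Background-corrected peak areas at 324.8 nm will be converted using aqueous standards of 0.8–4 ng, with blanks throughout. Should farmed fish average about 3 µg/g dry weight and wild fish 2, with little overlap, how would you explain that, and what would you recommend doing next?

The first consideration is whether the portions fit the calibration. At 2–3 µg/g, portions of 0.1–1.1 mg contain about 0.2–3.3 ng of copper. Those below roughly 0.4 mg for wild fish, or 0.27 mg for farmed fish, fall under the lowest standard. They should still be easily detectable, but an intercept error would matter more. Creating the whole difference would require an error of about 0.5 ng in a 0.5 mg portion, acting unequally on the groups. Blanks and a plot of concentration against portion mass would readily expose this.

A second concern is that copper may behave differently in solid tissue and aqueous standards, particularly as farmed trout are often fattier. However, pyrolysis at 1100 °C removes most organic matter while largely retaining copper, and peak areas tolerate differences in release rate. A bias shared by both groups would preserve their ratio. A 50% differential bias between two trout muscle powders is unlikely.

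Preparation could also add copper, especially from a brass sieve. An extra 1 µg/g is possible from such equipment, but it would probably affect both groups and increase scatter. Nylon mesh and interleaved processing remove most of this concern.

The likeliest reading is therefore a real difference, with about 50% more copper per unit dry weight in these farmed fillets. Copper-supplemented feed is a plausible explanation, with water chemistry, copper treatments or net coatings, and fish size as alternatives. Because trout regulate muscle copper fairly tightly, the fillets alone cannot identify the cause. The next steps are to confirm accuracy with a fish reference material and acid digests of a subset, then measure feed, water and liver copper across additional farms and wild sites, recording size, fat and moisture. Both levels, roughly 0.5–0.9 µg/g fresh weight, are ordinary and raise no dietary concern.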